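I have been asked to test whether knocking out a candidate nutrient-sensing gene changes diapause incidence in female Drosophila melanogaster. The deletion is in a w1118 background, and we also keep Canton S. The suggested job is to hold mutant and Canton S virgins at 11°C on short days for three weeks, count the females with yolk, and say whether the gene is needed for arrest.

Three weeks suits Canton S, where fewer than a tenth should have yolk. But that is a passing low, with about half yolky at 1–2 and 6–9 weeks. My mutant's background has no equivalent: w1118 accumulates yolk steadily and is near 40% at three weeks. A deletion that did nothing could look like a diapause defect beside Canton S. I need the matched w1118 control.

I also need more dates. The dilp5 and dilp2-3 mutants remain more arrested than w1118 out to 9–12 weeks, and one early look wouldn't tell me whether mine does anything similar. I have no way yet to know its curve.

For each genotype I'll randomize one cohort over weeks 1, 2, 3, 6, 9 and 12, with at least four vials of about ten apiece. I'll score coded ovaries, note stages, and count stage 8 onward as positive. Newly eclosed flies and flies given a week at 25°C will be my negative and positive checks.

Provided the vials agree, I'll judge the gene by comparing the mutant and w1118 curves.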